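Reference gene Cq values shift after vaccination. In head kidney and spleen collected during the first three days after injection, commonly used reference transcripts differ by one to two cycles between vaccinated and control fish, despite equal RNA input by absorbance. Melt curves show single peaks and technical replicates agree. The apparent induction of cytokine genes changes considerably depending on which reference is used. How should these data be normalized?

Normalize to the geometric mean of two or three references validated separately for each tissue. Vaccination changes both transcription and leukocyte composition, so the shift may be biological.

1. Check whether all references move together. If so, assess RNA integrity, quantify by fluorescence after DNase treatment, and test for inhibition with an RNA spike. Repurify any failing samples.
2. Screen six to eight candidates from different pathways using NormFinder with treatment and time groups, since geNorm can favor genes that shift together. Aim for group differences below 0.5 cycles.
3. If none qualifies, normalize to fluorometrically measured RNA input, reverse transcribed in one batch.

Until then, treat changes of about fourfold or less as unresolved, because a two-cycle reference shift alone could produce them.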